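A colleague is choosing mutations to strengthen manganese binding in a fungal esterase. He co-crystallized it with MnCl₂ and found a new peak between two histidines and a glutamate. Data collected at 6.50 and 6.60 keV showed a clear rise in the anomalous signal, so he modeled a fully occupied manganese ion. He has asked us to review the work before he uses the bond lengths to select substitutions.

Checking only the added metal's edge is customary, but it cannot exclude a mixture. Stray zinc generally binds such ligands more tightly and may dominate even when filling requires MnCl₂, so his bond lengths could largely describe zinc.

Before choosing mutations, he should record an emission spectrum at 12 keV. On one crystal, he should repeat his manganese pair, add 9.60 and 9.70 keV for zinc, and bracket any other detected metal's edge. If sulfur-normalized site peaks jump at several edges, the geometry is an average and a poor template for manganese binding.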